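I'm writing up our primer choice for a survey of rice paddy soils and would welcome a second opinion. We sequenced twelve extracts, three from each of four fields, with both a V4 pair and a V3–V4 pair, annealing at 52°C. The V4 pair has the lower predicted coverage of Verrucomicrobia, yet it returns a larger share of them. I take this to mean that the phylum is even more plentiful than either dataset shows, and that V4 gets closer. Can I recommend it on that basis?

Recommending V4 now could reward it for exaggerating Verrucomicrobia. Low coverage does not make a read share a lower bound. A mismatched group is enriched whenever it outamplifies the community average, which mild annealing or poorly matched competitors could permit. Your local lineages may also differ from the database.

The deciding step is qPCR on those twelve extracts. Assay Verrucomicrobia, your dominant groups and total bacteria, ideally the last in two ways. Use plasmid standards and confirm acceptable efficiencies and melting curves. Express each group as a fraction of total copies, and divide each pair's read share by it. A ratio of two would suggest a twofold excess, and one half a twofold deficit, provided replicates agree. Rank-correlate the two sets of shares as well.

Next, recalculate coverage from both weighted scores and simple mismatch totals. The totals may mirror sequencing more closely, though this is not well established, so see which fits your soils.

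Recommend whichever pair best combines qPCR agreement, depth-matched richness, consistent replicates and few organelle reads. If Verrucomicrobia remain disputed, use shotgun data, because the qPCR primers could be at fault.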